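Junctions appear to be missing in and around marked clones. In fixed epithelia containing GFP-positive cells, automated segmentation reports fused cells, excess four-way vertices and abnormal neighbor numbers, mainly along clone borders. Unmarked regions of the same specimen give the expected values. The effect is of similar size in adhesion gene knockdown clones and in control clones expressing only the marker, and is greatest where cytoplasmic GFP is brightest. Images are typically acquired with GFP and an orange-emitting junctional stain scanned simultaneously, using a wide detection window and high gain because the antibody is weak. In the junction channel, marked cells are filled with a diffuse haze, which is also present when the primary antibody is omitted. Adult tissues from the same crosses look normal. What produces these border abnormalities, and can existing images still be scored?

The likeliest cause is GFP bleeding into the junction channel. Its emission tail enters your wide orange window, and the haze hides weak junctions, so the software merges cells and misplaces vertices. The equal effect in control clones, dependence on GFP brightness and haze without primary antibody all fit.

To confirm, image a marked clone with the 488 nm laser off. The haze should vanish and the junctions appear continuous. If it persists and you use anti-GFP, check for secondary antibody cross-reactivity.

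For new images, scan sequentially, exciting the stain at about 561 nm and collecting around 575 to 620 nm. Better still, use a cross-adsorbed far-red secondary such as Alexa Fluor 647. Stored slides may only need reimaging.

Existing images may be usable if neither channel is saturated. Using no-primary specimens taken at identical settings, subtract background and measure the ratio of orange to green signal inside clones. Subtract that fraction of the GFP image from each junction image, segment again and correct by hand, blind to genotype. Accept the results only if control clones now match unmarked tissue and a few reimaged fields agree.

Subtraction leaves noise behind, so the brightest clones may be unrecoverable. Apply one brightness cutoff to both genotypes, and reimage before ruling out a subtle phenotype, since those clones may also have the strongest knockdown.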